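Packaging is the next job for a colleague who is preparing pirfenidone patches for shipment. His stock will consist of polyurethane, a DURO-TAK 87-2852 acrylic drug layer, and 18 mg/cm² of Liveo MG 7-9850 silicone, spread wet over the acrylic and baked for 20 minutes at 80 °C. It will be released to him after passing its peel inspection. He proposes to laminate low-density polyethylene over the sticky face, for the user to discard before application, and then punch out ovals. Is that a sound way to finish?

Yes, his plan is sound. A reviewer might pause at the word "laminate", because pressing finished layers together does cause trouble at one point in making this product. If MG 7-9850 is cured separately and then pressed onto the pirfenidone-containing DURO-TAK 87-2852, it grips too weakly and is left behind when the patch is removed. The remedy is to cure liquid silicone on the dried acrylic, using more than 10 mg/cm² when the cure is 20 minutes at 80 °C.

His stock will already have been made that way. The silicone goes on wet, its 18 mg/cm² is comfortably above the limit, and clean peeling is a condition of his receiving it.

The film he is adding has a different job. It is a release liner, which protects the adhesive in the package and is supposed to come away before use. Rolling low-density polyethylene onto the cured silicone is the normal way to apply it. He should laminate the liner, punch the ovals, and pack them as proposed.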